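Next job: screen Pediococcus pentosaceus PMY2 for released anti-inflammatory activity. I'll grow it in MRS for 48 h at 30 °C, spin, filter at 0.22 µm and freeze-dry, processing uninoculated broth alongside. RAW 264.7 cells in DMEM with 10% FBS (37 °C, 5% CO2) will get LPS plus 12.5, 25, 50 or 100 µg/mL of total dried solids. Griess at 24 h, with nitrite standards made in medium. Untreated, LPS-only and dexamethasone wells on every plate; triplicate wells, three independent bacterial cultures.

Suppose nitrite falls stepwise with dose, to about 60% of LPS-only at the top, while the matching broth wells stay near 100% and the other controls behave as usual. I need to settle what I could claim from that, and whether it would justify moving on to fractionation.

Suppose fractionation led nowhere even though every control had behaved. What would I have missed? None of these wells counts living macrophages, so a fermentation product that killed cells could lower nitrite while broth and dexamethasone looked normal. It would need to remove roughly 40% of the producing cells at the top dose.

How plausible is that at this exposure? Spent MRS contains roughly 40 to 55 mg of solids per mL, so 100 µg/mL amounts to only about 0.2% supernatant by volume. The usual cause of toxicity from these cultures is acid, but even 100 to 200 mM lactic acid in the broth becomes roughly 0.2 to 0.4 mM in the well. That is negligible against DMEM's bicarbonate buffer and less than activated macrophages make themselves. Any peroxide would be reduced by drying, dilution and serum, and pediocin-type peptides generally have little mammalian toxicity at such levels. Killing would require an unusually potent minor component, which is possible but unlikely.

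I also consider whether the material could suppress the Griess colour, since the standards contain no supernatant. The broth wells largely exclude interference from MRS ingredients, and fermentation products diluted about 500-fold are unlikely to hide 40% of the signal.

I would therefore take the result as evidence that PMY2 culture supernatant contains fermentation-dependent activity that lowers LPS-induced nitrite dose-dependently, by about 40% at 100 µg/mL, most likely through reduced nitric oxide production. That justifies fractionation. I would run a viability readout on the cells left after Griess sampling, expecting it to be normal, both to support the words "without cytotoxicity" and because fractions will concentrate minor components. A broader anti-inflammatory claim would need iNOS or cytokine measurements.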